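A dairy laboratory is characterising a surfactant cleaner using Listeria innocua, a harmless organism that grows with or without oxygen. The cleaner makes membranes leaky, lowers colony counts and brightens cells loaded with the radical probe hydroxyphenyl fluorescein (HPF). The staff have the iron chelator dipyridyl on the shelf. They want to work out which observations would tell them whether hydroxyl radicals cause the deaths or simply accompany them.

Measure HPF in cells exposed to cleaner and chelator together. The need for this follows from how a colony count arises.

A count records the net result of all lethal processes. Ferrous iron reacts with peroxide to make hydroxyl radicals, so binding iron should remove one such process. But dipyridyl can also worsen the radical signal, DNA damage and killing caused by a membrane-active agent. Conceptually, then:

Killing with chelator = original killing − protection + added harm.

One measured difference cannot determine two unknowns. Unchanged killing might mean no protection or, in theory, protection cancelled by harm. A chelator-only tube cannot supply the harm term, because that harm may need the cleaner to be present.

The design must therefore cross the treatments and add a second readout. Split at least three independent cultures between solvent and cleaner, each with 0, 250 and 500 µM dipyridyl. Obtain colony-forming units (CFU) and flow-cytometric HPF readings for all six conditions, with no-dye controls. To remove the chelator's own effect, calculate log10(CFU without cleaner / CFU with cleaner) separately at each dose.

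The interpretations now follow. Less signal with less killing suggests a radical contribution. Baseline signal with continued killing suggests that radicals are unnecessary. A sustained or higher signal leaves suppression unproven and the question open. Greater killing reveals an interaction with the chelator.

Since HPF is not wholly specific and chelation has other effects, even rescue needs an independent check. Compare both readouts aerobically and anaerobically without dipyridyl. Use anaerobic starters and oxygen-purged medium, confirming that an obligate aerobe cannot grow. Full killing without oxygen shows that reactive oxygen is not essential, though it could still participate in air.

Evidence for added harm is thin, and other membrane-active agents show protection. The six conditions will show what applies to this cleaner and species.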